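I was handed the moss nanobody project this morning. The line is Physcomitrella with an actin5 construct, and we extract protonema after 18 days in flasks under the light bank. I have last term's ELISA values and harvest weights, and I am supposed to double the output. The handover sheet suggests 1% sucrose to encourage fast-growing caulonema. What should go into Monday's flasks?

I need protein, and caulonema won't tell me whether I am getting it. Sucrose and auxin both induce those filaments, yet auxin can boost product while 1% sucrose could leave almost none by day 18, even after a normal first week.

So I'll use sugar-free Knop, with three untreated flasks and three given 10 µM 1-naphthaleneacetic acid early. My line may respond differently, so I'll sample through day 18. The winner will be the condition and day with the highest nanobody per gram multiplied by harvested fresh weight.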